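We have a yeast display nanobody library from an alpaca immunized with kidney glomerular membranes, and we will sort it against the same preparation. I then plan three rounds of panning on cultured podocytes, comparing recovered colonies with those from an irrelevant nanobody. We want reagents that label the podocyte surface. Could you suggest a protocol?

Colonies come from yeast held by anything in the well, including secreted matrix, so beating an irrelevant nanobody cannot establish surface binding. Immune lamprey pools sorted on brain microvessel membranes can start with about threefold higher recovery on dextran sulfate-treated matrix than on the bEnd.3 cells they meet next. Whether kidney nanobodies behave likewise is unknown, so check yours.

Grow podocytes to about 90% confluence, culture for 4–6 days with 5% dextran sulfate (about 500 kDa), and decellularize without enzymes. Apply equal yeast samples in parallel to matrix, live cells and blocked empty wells, in triplicate, alongside the irrelevant clone.

Pan directly only if cells alone exceed both controls and staining shows that matrix survived the washes. If matrix clearly exceeds both, or the result is inconclusive, subtract, although the advantage over cell selection alone is untested.

To subtract, block both plates for 30 minutes in PBS with 1% BSA, working at 4°C. Rock 0.85 × 10⁶ induced yeast per cm² on matrix for two hours, collect unbound yeast with two washes, and immediately rock them on podocytes for two hours. Wash three times and recover. Do this from round one onward, tracking both recovery fractions.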